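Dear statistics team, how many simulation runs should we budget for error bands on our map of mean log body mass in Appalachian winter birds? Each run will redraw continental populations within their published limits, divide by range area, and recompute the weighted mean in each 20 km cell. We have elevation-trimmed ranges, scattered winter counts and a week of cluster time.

All those runs share one assumption, that a large-scale total is spread evenly over the ground. Repetition cannot reveal an error common to every repeat. And if abundance is unrelated to the trait, the weights introduce that error with almost no bias to offset.

Within winter bird communities, mass and abundance are nearly uncorrelated. You could get tight bands around means that are probably driven by the wrong species, and read false differences as real.

Before booking runs, make a map with equal species weights, which usually matches count-based means at least as well. Regress both maps on effort-corrected count means from well-spaced, held-out sites, using identical species. Examine R² and slope, since weighting can improve the slope for mass while worsening the fit. Budget for population draws only if weighting validates better. Otherwise, use equal weights and report the validation errors.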